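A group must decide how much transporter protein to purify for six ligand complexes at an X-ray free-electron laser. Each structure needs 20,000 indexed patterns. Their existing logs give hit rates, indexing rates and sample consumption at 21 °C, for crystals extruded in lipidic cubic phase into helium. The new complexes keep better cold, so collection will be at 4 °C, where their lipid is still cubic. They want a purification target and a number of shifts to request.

Base both requests on indexed frames per collected frame at 4 °C, because the warm logs may overstate what is needed.

Each pulse samples a narrow column through the stream. If crystals are scattered randomly, their number in that column is Poisson distributed with mean λ. Empty shots have probability exp(−λ), so the warm hit fraction H gives λ = −ln(1 − H).

That mean scales with the column's length, which the nozzle alone does not set. Warm cubic phase breaks off regularly under the pulses, while cold, stiffer material can swell and pile into lumps. Measure the cold-to-warm diameter ratio r from beam-on video, averaging dozens of widths.

The cold mean is then rλ, the hit fraction is 1 − exp(−rλ), and the single-crystal yield is Y = rλ exp(−rλ). Hits can roughly double. Overlaps reduce the share that index, yet Y climbs until hits reach about 63%.

Six structures need about 120,000/Y frames. Divide by pulse rate for time, then multiply by flow rate and protein concentration for protein. This estimate is rough and little tested, so confirm Y with a cold pilot before cutting the preparation.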